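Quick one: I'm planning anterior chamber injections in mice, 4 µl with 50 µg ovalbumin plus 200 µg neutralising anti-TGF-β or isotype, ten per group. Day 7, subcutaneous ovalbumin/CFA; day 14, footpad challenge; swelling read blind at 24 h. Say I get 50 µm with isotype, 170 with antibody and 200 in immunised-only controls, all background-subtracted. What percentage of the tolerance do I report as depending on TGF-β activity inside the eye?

The arithmetic is simple. Tolerance with isotype is 200 − 50 = 150 µm of suppressed swelling, and the antibody restores 170 − 50 = 120 µm, or 80%. Assigning that to the eye requires the antibody to have acted only there.

The mouse anterior chamber holds only a few microlitres, and aqueous humour turns over within hours, draining largely to the blood. Much of a 4 µl injection that does not reflux will therefore reach the circulation, where IgG persists for days. Tolerance develops over those same days, as antigen-bearing cells reach the thymus and spleen and induce regulatory T cells, and the splenic step itself uses TGF-β.

Escape would matter little if the dose became negligible once diluted. However, 200 µg in a 20 g mouse is about 10 mg/kg, an ordinary systemic neutralising dose. Even if only a quarter entered the blood, the initial plasma concentration would be roughly 50 µg/ml, plausibly enough to act outside the eye. Antibody could also remain at immunisation on day 7. The isotype controls for injection injury and protein load, but cannot locate the blockade.

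No percentage can be assigned to TGF-β inside the eye from this design. Report that intracameral anti-TGF-β reversed 80% of the suppression of footpad swelling, with the site of action undetermined. To localise it, add a group receiving ovalbumin plus isotype in the eye and 200 µg antibody intravenously, along with antibody-treated, immunised-only controls. If systemic antibody also reverses tolerance, as is likely, titrate down to a dose that works in the ovalbumin-injected eye but fails intravenously or in the opposite eye.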